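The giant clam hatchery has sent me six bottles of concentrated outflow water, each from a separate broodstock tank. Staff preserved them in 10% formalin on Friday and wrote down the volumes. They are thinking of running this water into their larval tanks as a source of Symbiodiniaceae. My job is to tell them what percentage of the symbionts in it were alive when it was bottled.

I could count undamaged cells, but that would credit the water with dead ones that still look sound. Trypan blue remains an option even in these bottles. Symbiodiniaceae that enter 10% formalin alive are reported to go on excluding it, whereas earlier casualties absorb it.

There is little evidence to lean on, so I will fix fresh clam symbionts, heat-killed ones and known mixtures, and handle them like the bottles. Unless their colors separate correctly, I can offer only an intactness figure.

I will homogenize for five seconds with fumes contained, sieve through 120 µm and 20 µm mesh, and stain 90 µL of filtrate with 60 µL of 0.4% dye for five minutes. Across eight hemocytometer counts with the 20× objective, I will identify round, 6–12 µm cells by their pyrenoid or accumulation body, then record each as golden-brown or blue. Each tank gets one percentage, 100 × brown/(brown + blue), unless I find no cells.

To learn whether these symbionts can multiply, the hatchery must send unfixed water.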